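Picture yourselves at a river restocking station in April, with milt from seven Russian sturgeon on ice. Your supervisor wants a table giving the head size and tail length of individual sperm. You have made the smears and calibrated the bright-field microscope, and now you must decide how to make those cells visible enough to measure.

Reach for Spermac, and remember five, fifteen, one. That means five minutes in fixative, fifteen drying at 37 °C, and one in each of A, B and C, rinsing every time. You get visible tails and dimensions near those from electron microscopy. Why pass over familiar Diff-Quik? Fixation does not stop it from swelling these heads. Dip briefly and you barely see tails; wait longer and you measure inflated heads. Eosin alone fails similarly. This comes from one laboratory's experience, so check that your first slides show slender heads.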